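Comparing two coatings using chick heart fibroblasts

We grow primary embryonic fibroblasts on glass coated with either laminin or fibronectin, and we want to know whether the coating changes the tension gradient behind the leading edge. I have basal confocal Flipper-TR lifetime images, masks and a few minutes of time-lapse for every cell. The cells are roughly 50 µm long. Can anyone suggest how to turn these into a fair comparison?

Best answer: Remove the outer 2–3 µm of every cell before you measure any gradient. Cells on glass have a border of elevated lifetime, usually 1–2 µm deep, whether or not they protrude. It seems to arise because the confocal slice includes free membrane at the outline, and free membrane reads about 0.25 ns above adhered membrane. The gradient you want is only about 0.2 ns in total. Comparing edge with interior could therefore turn a difference in attachment into an apparent difference in gradient.

Here is the full sequence.

1. Mark the protruding front and retracting rear from the time-lapse. Do not rely on the long axis.
2. Calculate each pixel's distance d to the nearest edge, and average lifetimes in 0.5 µm bins within each sector.
3. Pool the rear profiles. The distance at which they flatten refines your cutoff, which also applies to the front.
4. Fit τ(d) = a − G·d to each front between the cutoff and 10–12 µm. End sooner if the pooled curves level out, and use identical limits for both coatings.
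5. Compare G between coatings. Around 0.01–0.02 ns/µm is a reasonable expectation for steadily migrating cells, while poorly polarized cells may show little.

The limits come from the shapes of profiles and have not been formally validated, so test them. Rear slopes in that window should be close to zero, and moving the cutoff inward by 1 µm should leave G almost unchanged. If you can prepare another dish, arrest actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide. The long decline should disappear while the border remains.

Should you prefer a front–rear difference, subtract the means of matched regions 10 µm deep at the two ends, so that their borders roughly cancel. Either approach is approximate, since thin lamellipodia can mix upper and lower membranes farther inward.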